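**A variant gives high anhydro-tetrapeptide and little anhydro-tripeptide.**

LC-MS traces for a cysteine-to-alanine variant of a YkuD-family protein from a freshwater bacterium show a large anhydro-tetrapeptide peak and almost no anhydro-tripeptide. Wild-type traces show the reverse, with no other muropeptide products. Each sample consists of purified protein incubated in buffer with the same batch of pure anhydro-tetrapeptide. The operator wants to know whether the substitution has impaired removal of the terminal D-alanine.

**Interpretation.** The variant preparation has lost trimming activity, and the peaks can be read directly as substrate and product.

This pattern is ambiguous when it comes from cell extracts. There, fragments carry over the composition of each strain's wall, so a missing periplasmic L,D-transpeptidase can resemble a missing cytoplasmic L,D-carboxypeptidase. These tubes all began with one defined substrate and contain no wall. Precursor measurements, sacculus profiles and an import block would add nothing to this question.

**Action.** Complete the ordinary enzyme comparison.

1. Match the protein concentrations, and include a blank without enzyme.
2. Take several early time points while product formation is linear.
3. Convert peak areas to amounts with standards, and check that tripeptide gained matches tetrapeptide lost.
4. Divide each blank-corrected rate by the amount of protein, and express the variant's activity as a fraction of the wild type's.
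5. Confirm that the variant is soluble and folded before attributing the defect to catalysis.

Report that the substitution impairs L,D-carboxypeptidase activity on this substrate in vitro.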